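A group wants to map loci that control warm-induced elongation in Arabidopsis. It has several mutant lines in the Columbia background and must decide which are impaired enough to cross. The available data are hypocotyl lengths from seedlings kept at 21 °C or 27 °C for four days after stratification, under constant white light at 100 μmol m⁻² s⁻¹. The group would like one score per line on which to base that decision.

Start with what a length contains. The mean at 21 °C, L21, reflects baseline growth, and L27 includes whatever warmth adds. The percent response is therefore R = 100 × (L27 − L21)/L21, and a line's relative response is S = R(line)/R(wild type).

A completely unresponsive line differs from wild type by only R(wild type) percentage points. If that value is small, impaired and normal lines crowd together, and S divides by a small, noisy number. The existing plates have this problem. In bright continuous light, CRY1 holds the response of young seedlings to roughly a fifth of their baseline length. A useful score requires a large wild-type response, which leads to these steps.

1. Fix intensity, schedule and photoperiod as one decision. Without long nights, use about 10 μmol m⁻² s⁻¹ for four days from germination, or use 100 with four days at 21 °C followed by four at the assigned temperature. Eight-hour days offer another route, in which a week at 150 can give about 200% without pre-growth.

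2. Pilot wild type and cry1 at several intensities, comparing short and long days. In long days or constant light, a weak wild type beside a strong cry1 calls for dimming or cool pre-growth. This check matters because the white-light intensity guidance comes from one laboratory.

3. Regrow the lines beside wild type, with at least 30 seedlings per group in three biological replicates.

4. Compute R and S, and inspect absolute lengths. Because L21 is the denominator, a tall line can score low despite adding a normal amount of length.

5. Judge controls by the chosen regime. After cool pre-growth, pif4 should barely respond and phyB should retain about a third of the response. Expect cry1 below wild type both there and in dim light, although it exceeds wild type under the original conditions.

Cross the lines whose deficits persist, and score their progeny under that same regime.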